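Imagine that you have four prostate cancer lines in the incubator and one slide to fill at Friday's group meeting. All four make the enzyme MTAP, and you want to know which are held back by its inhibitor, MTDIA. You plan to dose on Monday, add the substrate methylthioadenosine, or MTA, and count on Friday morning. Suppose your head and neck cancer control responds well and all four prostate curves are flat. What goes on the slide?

You write that the experiment is still running. Prostate lines treated this way look resistant at four to six days, and by day 12 they respond at nanomolar doses. Their IC50 drops more than a thousandfold from day 4 to day 12. I know that control is tempting, but ask what it proves. Your drug works, and those particular cells respond quickly. It cannot tell you how long another line takes.

So build the experiment to last. Use 20 µM MTA throughout the dose series, because without it these cultures stay insensitive however patiently you wait out the 12 days. Include wells with MTA alone, since those are your baseline. Feed with fresh medium and compounds every second day. Every fourth day, trypsinize, count a small sample with trypan blue, and give the rest a bigger dish. And please do not quit on day 8, when you can still miss a sensitive line.

On Friday, replate all four. Decide which are resistant from the day 12 curves, each measured against its own MTA-only wells.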